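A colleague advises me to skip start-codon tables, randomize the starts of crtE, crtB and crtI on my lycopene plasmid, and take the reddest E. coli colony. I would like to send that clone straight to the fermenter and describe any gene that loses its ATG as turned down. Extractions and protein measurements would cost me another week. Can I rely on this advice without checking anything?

Build the library, but spend the extra week. Your colleague is right to distrust tables. In E. coli, a codon's strength relative to ATG varies among plasmid-borne GFP, RFP and lacZ, and a start that produces nothing detectable in one can surpass GTG in another.

Screening avoids borrowing those numbers. It works for the plasmid-borne crtZYI operon in E. coli PHY01, where it can raise zeaxanthin about tenfold. Success with your lycopene genes is unproven, however, as is any advantage over table-picked codons or a smaller pool. Color is only a prescreen, so the product needs measuring.

Here is the plan.

1. Design primers with N at all three start positions of each gene, and join the fragments by Golden Gate.
2. Plate the library alongside the all-ATG parent under the same conditions. There are 64 × 64 × 64, or 262,144, combinations, so expect to sample only some of them.
3. Pick a few dozen strongly red colonies and restreak them.
4. Grow them in replicate with the parent, harvest them at the same stage, and quantify extracted lycopene. This comparison matters most, because it tells you whether you have gained anything.
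5. Sequence the best producers. Retain them even if none of their starts is ATG, GTG or TTG, since a top producer can lack canonical starts entirely.
6. Measure the protein from any gene that you want to describe as reduced, for example by mass spectrometry against the parent.

That last step is needed because losing ATG doesn't always mean less protein. In crtZYI with all three starts changed, TCA or ACG at crtZ goes with severalfold more CrtZ, while CrtI drops and mRNA is unchanged. This doesn't show that those codons initiate better than ATG, but it does mean that neither the codon nor the transcript tells you the protein level.

Send a clone to the fermenter once its extracted lycopene reproducibly exceeds the parent's.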